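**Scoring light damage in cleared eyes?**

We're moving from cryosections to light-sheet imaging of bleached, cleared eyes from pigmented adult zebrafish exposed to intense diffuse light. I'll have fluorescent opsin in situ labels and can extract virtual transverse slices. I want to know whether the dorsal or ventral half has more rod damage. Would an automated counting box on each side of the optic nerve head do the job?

**Best answer:** Divide each slice at half the length of its margin-to-margin retinal arc, and measure from there. The nerve is ventral of centre. In ordinary transverse sections from pigmented adults three days after diffuse light damage, counts flanking it show only dorsal rod loss, although the central lesion lies mostly in the ventral half.

Outline each subtype's lesion independently, using a rhodopsin signal drop of at least 50% for rods. The reversal isn't established for other planes, so keep your slices transverse and report each side as 100 × lesion length / half-arc length.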